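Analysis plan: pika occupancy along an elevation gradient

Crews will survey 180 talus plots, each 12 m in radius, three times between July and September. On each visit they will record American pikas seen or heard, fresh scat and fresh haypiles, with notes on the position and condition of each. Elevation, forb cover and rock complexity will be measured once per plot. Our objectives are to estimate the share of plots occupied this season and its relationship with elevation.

Because misjudged sign can inflate occupancy and weaken elevation effects, we will estimate true and false detection separately for every sign type.

Each observation will be graded before fitting. Confident sightings, mucus-bound fresh scat, and fresh scat accompanied by a fresh haypile on the same visit will be unambiguous. Remaining fresh scat and lone haypiles will be ambiguous, as will calls, which can be mislocated into plots this small. Old sign and calls not clearly inside will score zero.

Plot state will follow z ~ Bernoulli(ψ), with logit(ψ) = a + b·elevation. Binary records of sign s will have detection probability p_s when z = 1 and f_s when z = 0. Unambiguous records will have f = 0, supplying the confirmed plots needed to distinguish these probabilities. Signs are assumed independent given occupancy.

We will use MCMC and run posterior predictive checks by sign. Occupancy and b will be compared across refits with no false detections, with pooled signs, and without the scat-plus-haypile rule, which rests on expert judgment.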